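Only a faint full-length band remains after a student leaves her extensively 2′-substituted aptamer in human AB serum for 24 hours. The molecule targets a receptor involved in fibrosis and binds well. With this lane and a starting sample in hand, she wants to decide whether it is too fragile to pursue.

Survival follows exp(−kt), where k is roughly serum activity multiplied by aptamer vulnerability. Activity spans more than tenfold among human sera, so her lane cannot isolate vulnerability. Dividing by another aptamer's half-life in the same serum largely cancels activity.

She should therefore run a chemically matched, clinically validated aptamer alongside hers in at least three separate sera without heat inactivation, sampling from five minutes to a day. She then compares half-lives, 0.693/k, within each. Equalling the reference in reactive serum, with sufficient lifetime in ordinary sera, is provisional grounds to continue.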